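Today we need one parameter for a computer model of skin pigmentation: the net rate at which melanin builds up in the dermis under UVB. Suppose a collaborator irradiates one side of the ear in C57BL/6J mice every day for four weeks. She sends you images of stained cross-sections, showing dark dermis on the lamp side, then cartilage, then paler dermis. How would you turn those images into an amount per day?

Nearly everyone starts by taking dark minus pale and dividing by 28 days. That assumes the pale side shows what the ear would have been without UVB. But in these animals the shaded dermis ends up with less melanin than an unirradiated ear has, and the two sides together hold about the usual amount.

Follow the algebra. Both sides start at B. One gains x and the other loses x. Your subtraction gives 2x, although the local gain is x and the net gain is zero. Your model would steadily fill the dermis with pigment that never accumulated.

So your first request to the collaborator is for matched mice given sham exposures, with their sections stained and thresholded beside the treated ones. Without those, you have an asymmetry and no rate.

Next, draw four regions per section, separating epidermis from dermis on each side. Record the melanin area fraction and the melanin area per millimeter of ear. Work with the per-length values, which you can add and which are not diluted when skin thickens. Average within each mouse.

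Now write E and S for the treated exposed and shaded dermal means, and E0 and S0 for the same sides in shams. Inspect E/E0, S/S0 and (E + S)/(E0 + S0), each with its confidence interval. Your average net rate attributable to UVB is [(E + S) − (E0 + S0)]/28, in stained area per millimeter per day. Carry its interval into the model, even if it spans zero. Repeat for epidermis, where you should expect a real overall gain.

Finally, resist adding a flow across the cartilage as though it were established. Such movement has not been shown, and a nonsignificant change does not prove conservation. This pattern comes from one research group, so let your own shaded-side comparison test it.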